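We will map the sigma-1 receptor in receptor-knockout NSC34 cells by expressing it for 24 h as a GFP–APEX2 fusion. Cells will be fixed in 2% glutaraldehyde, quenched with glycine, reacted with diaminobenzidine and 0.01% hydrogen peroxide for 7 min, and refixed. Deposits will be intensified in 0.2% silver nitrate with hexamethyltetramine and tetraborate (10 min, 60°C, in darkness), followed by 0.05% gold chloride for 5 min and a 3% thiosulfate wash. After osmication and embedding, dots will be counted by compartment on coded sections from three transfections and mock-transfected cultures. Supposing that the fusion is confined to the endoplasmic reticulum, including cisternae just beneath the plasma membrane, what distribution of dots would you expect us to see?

If your map came out wrong despite clean controls, the likeliest culprit would be something that needs the tag. Endogenous peroxidases and spontaneous metal deposition don't qualify, because mock cultures undergo the same chemistry and would reveal them. They would also have to rival a strong enzymatic signal, which is unlikely after glutaraldehyde and only ten minutes in silver.

What the mocks cannot show is genuine product being assigned to a neighbouring membrane. Subsurface cisternae lie roughly 10 to 30 nm from the plasma membrane, so a large dot or oblique cut could make the odd assignment ambiguous. However, the polymer is insoluble, forms in fixed cells and crosses membranes poorly, and the receptor's C terminus, where such tags usually sit, faces the lumen. Mimicking a surface pool would require spread along membrane with no cisterna beneath it, which is unlikely.

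I would therefore expect dots concentrated over the endoplasmic reticulum, including the continuous nuclear envelope and any infoldings, with peripheral patches marking subsurface cisternae. Plasma membrane away from those cisternae, mitochondrial interiors and nucleoplasm proper should be near mock levels. Your protocol should report the distribution faithfully as it stands.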